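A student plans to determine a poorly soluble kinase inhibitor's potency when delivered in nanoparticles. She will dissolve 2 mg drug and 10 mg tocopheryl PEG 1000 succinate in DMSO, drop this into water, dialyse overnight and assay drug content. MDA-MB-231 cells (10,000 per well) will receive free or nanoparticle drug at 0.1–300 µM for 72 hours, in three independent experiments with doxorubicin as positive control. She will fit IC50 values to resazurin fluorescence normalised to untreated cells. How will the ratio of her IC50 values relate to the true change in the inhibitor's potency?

A cell in a nanoparticle well receives both the inhibitor and tocopheryl PEG succinate (TPGS), initially at five times the drug's mass. Overnight dialysis removes DMSO but probably retains much of the TPGS in micelles and particles. Assuming a drug mass of roughly 500 Da, 10 µM drug brings about 25 µg/mL TPGS, or 17 µM, and 300 µM brings about 750 µg/mL. Any preferential loss of drug during preparation raises these amounts, and assaying drug alone does not measure them.

Within minutes to hours, TPGS enters the cell's membranes. Over the following hours, it and the tocopheryl succinate released from it can disturb mitochondria, raise oxidative stress and initiate apoptosis. At the highest doses it also exceeds its critical micelle concentration of about 200 µg/mL and acts as a detergent. By 72 hours, the cell may be dead or reducing resazurin poorly regardless of whether its kinase was inhibited.

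For this to be negligible, the drug would have to act well below the concentrations at which TPGS harms such cells, roughly tens of µg/mL over three days. Those levels arrive at only about 5 to 20 µM drug. A submicromolar inhibitor could escape the problem, but a series extending to 300 µM suggests a much weaker one. Free drug may also precipitate at the upper doses, inflating its nominal IC50. Neither untreated cells nor doxorubicin reveals either effect.

The ratio of free to nanoparticle IC50 will therefore probably overstate the gain in potency, and could show a large gain where none exists. She should measure retained TPGS and test identically dialysed drug-free carrier, plus free drug with carrier, at matched concentrations across the series, alongside DMSO controls and a solubility check. If the carrier curve overlaps the nanoparticle curve, that IC50 cannot be attributed to the inhibitor.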